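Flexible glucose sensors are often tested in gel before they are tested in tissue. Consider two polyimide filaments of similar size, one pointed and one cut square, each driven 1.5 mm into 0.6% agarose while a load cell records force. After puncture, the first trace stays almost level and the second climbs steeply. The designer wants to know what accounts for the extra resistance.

Surface drag is the obvious explanation, but fracture can dominate. Sharp, thin tips tend to cut straight cracks at nearly constant force. Blunt or thick tips can open conical cracks and compress the gel, making the slope tens of times steeper or more.

Friction also produces rising traces, so test both causes. Film insertion with a dye that enters cracks, such as DiI at 2 mg/mL in ethanol. Then record withdrawal, where substantial force suggests friction or adhesion. Findings vary among laboratories, so confirm this pattern with your own filaments.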